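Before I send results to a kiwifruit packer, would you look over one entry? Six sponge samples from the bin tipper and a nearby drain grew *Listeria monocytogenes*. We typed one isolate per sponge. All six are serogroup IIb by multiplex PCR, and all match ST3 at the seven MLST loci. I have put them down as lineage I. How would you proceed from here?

The exact match to ST3 is what decides this. A IIb result can mislead when the genotype is unfamiliar, because some lineage III strains carry the ORF2819 marker and that lineage can be frequent in packinghouses. A novel ST outside established clonal complexes would therefore need a phylogeny. ST3, however, is a well-known lineage I type, and your PCR agrees with it. Report all six as "lineage I, ST3, PCR serogroup IIb" and send the results. You do not need a tree or any further typing to support that entry.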